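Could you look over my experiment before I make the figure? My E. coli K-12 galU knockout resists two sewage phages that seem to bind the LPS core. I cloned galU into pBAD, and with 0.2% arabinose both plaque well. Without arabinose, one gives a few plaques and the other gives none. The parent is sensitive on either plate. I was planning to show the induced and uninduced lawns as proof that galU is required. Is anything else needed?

You need the galU knockout carrying empty pBAD, plated on 0.2% arabinose. An inducing sugar can restore infection in a sugar-metabolism mutant even when no bypass is apparent and bulk polysaccharide remains low. The evidence is narrow and does not establish this for E. coli, but that control will answer it for your strain.

Run the parent, empty-vector knockout and complemented knockout together on both media, using dilution series of each phage. Express each titer as a fraction of the parent's titer on the matching medium.

If the empty-vector strain stays resistant on arabinose, your conclusion holds. If it becomes partly sensitive, claim only the extra plating efficiency that galU provides. If it equals the complemented strain, repeat with galU under its own promoter. Decide separately for each phage.

Your few uninduced plaques may reflect promoter leakage, which would support complementation provided the empty-vector strain gives none on that medium. Until you have these plates, the legend should state that an effect of arabinose itself has not been ruled out.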